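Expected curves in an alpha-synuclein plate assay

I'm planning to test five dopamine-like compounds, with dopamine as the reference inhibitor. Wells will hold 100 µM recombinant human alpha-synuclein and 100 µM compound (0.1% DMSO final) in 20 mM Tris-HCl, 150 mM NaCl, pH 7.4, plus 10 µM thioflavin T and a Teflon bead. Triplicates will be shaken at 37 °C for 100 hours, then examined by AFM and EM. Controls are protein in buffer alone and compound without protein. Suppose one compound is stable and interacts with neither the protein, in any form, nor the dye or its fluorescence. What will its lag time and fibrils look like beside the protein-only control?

Let's imagine this inert compound appeared to shift the lag time, and ask what our controls missed. We've excluded effects on the protein and dye, which leaves the solvent: compound wells contain 0.1% DMSO, while the protein-only control apparently has none. A protein-free blank couldn't reveal a solvent effect on aggregation.

How large would that be? We have roughly 14 mM DMSO, which sounds substantial beside 100 µM protein, but it interacts weakly, and one part per thousand barely changes polarity, viscosity or surface tension. Appreciable effects on protein conformation generally need percent levels. Here, nucleation and fragmentation are dominated by shaking, the Teflon bead and the air-water interface, which both sets of wells share. Any DMSO effect should be smaller than the ordinary scatter between wells.

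So we expect essentially the same sigmoidal curve as the protein-only control, with a similar lag time and plateau. AFM and EM should show the same unbranched fibrils, roughly 10 nm wide, with similar breakage and clumping from the bead. Adding 0.1% DMSO to the control is an easy way to match the wells, but we wouldn't expect it to change the outcome.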